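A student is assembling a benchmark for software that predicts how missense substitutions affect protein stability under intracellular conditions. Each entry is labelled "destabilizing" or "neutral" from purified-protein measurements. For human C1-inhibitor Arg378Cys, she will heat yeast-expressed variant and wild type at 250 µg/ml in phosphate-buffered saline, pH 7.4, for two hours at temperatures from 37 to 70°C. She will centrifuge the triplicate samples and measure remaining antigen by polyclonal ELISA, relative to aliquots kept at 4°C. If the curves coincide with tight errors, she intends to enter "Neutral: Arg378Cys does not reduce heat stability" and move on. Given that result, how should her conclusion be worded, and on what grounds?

At 250 µg/ml, C1-inhibitor is present at a few micromolar and is the only macromolecule in the tube. The endoplasmic reticulum, where it folds, contains on the order of 100 mg/ml protein or more, at least several hundred times as much. Crowding therefore contributes essentially nothing to the measurement, although it can shift folding and association under the conditions the benchmark claims to represent.

For a simple two-state protein, such effects might largely cancel between variant and wild type. A serpin, however, is metastable, and its survival depends on competing rates of conversion to latent monomer, polymer and aggregate. A substitution could accelerate a route that matters in a crowded compartment without changing the step that controls precipitation in dilute buffer. Moreover, latent monomers and short polymers remain in the supernatant and generally react with polyclonal antibodies. Coincident curves thus establish equal retention of soluble antigen, which need not mean equal retention of native protein.

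Several other objections carry less weight. Yeast glycans differ from human ones, but both proteins share the host. Normalizing each to its own 4°C aliquot removes a constant difference in antibody recognition. Two hours at up to 70°C should reach the thermal transition, and tight triplicates make noise an unlikely explanation for agreement. The new cysteine is less easily dismissed, since PBS lacks the disulfide-exchange machinery it would meet during folding. Further replication would not close that gap.

The entry should read: "Arg378Cys shows no detectable difference from wild type in soluble antigen remaining after two hours at 37–70°C in PBS, pH 7.4, at 250 µg/ml; intracellular stability undetermined." It should stay out of the scored neutral set. The buffer result is secure, while destabilization inside cells remains a credible but unproven risk.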